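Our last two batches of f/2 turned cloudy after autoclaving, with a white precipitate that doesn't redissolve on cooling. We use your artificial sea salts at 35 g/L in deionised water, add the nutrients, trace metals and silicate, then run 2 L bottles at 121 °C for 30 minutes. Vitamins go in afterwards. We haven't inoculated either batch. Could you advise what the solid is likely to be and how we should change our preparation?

The solid is most likely calcium carbonate, mixed with some magnesium silicate and calcium phosphate. Autoclaving drives off carbon dioxide and raises the pH, which brings these out of solution, and the alkaline silicate stock makes it worse. We would remake both batches, since the precipitate can take iron and phosphate with it.

Dissolve the salts completely at room temperature and autoclave that solution alone. Let it cool and stand for 24 to 48 hours to regain carbon dioxide, then aseptically add the sterile nitrate, phosphate, trace metal and silicate stocks, normally at 1 mL/L each, followed by the vitamins at 0.5 mL/L. Add the silicate slowly while swirling, or omit it unless you are growing diatoms or other algae that need it. Store that stock in plastic, as it attacks glass. The final pH should be about 8.0 to 8.2.

To confirm the cause, acidify a cloudy sample with dilute hydrochloric acid. Carbonate and phosphate will clear quickly, whereas a lingering haze suggests silica. On your next run, also include one bottle of salts alone and one of your usual mixture. If only the mixture clouds, adding the stocks afterwards will solve it.

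If the salts alone turn cloudy, lower their pH to about 7.5 with hydrochloric acid before autoclaving, and remove the bottles as soon as it is safe, because prolonged heat encourages precipitation. Avoid shortening the cycle, as 2 L bottles heat slowly. Diluting to 30 g/L also helps and suits most coastal strains. If the solution is cloudy even before heating, the salts may have absorbed moisture, so try an unopened pack and send us the lot number if it persists.

Should the problem continue, pass the complete medium through a 0.2 µm filter into sterile bottles. This avoids heating altogether and is often the easiest method for a few litres.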